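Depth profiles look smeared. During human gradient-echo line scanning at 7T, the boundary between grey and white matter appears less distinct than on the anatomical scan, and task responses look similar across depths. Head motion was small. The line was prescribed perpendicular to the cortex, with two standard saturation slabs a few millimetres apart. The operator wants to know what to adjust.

Such profiles can arise when tissue beside the target escapes saturation and is summed into the readout. Thick slabs have soft edges, so the true line can be several times the prescribed gap and include cortex at other angles.

To check, enable phase encoding at functional timing and acquire images with and without saturation. Starting at your intended gap, move the slabs inward in steps. Whether overlap is necessary varies between scanners, so continue past zero only while enough centre signal is left.

Average about ten cross-line profiles at each position. Measure the width at half maximum, the surviving centre signal, and the proportion of signal beyond both that width and the planned one. Select the narrowest line with sufficient temporal SNR and report its measured width.

Standard slabs usually manage 6–9 mm before signal loss becomes severe. For about 4 mm, program thin, sharp inner bands with thick outer bands behind them, allowing for higher SAR. Inspect width, centring and residual fat whenever you scan.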